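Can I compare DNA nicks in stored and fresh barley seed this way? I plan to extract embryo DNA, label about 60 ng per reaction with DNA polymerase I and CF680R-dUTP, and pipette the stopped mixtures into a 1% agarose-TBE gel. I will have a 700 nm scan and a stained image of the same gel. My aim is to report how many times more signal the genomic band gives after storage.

Put the stopped reactions through P30 gel-filtration spin columns first. The gel separates free nucleotide from DNA, but CF680R-dUTP also carries fluorescent impurities, some of which travel with the DNA. This has been consistent on your type of gel, although experience is limited and their share of the signal isn't established. A sharp band therefore doesn't prove labeling, and background shared by fresh and stored seed will drag your ratio toward one.

For each dye batch, make up reactions with DNA and the normal amount of dye, leaving out the polymerase. Run one unpurified beside your faintest sample, probably the fresh seed. Anything glowing at or near its DNA band is background. Put another through the column to confirm the cleanup. If background remains there, try a different batch or dye.

Divide each band's 700 nm fluorescence by its DNA stain signal to account for column losses, then calculate stored over fresh.

At 60 ng, CF680R's brightness makes it the right first choice. Keep it, use the column every time, and report the ratio once your faintest sample stands above the cleaned control.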